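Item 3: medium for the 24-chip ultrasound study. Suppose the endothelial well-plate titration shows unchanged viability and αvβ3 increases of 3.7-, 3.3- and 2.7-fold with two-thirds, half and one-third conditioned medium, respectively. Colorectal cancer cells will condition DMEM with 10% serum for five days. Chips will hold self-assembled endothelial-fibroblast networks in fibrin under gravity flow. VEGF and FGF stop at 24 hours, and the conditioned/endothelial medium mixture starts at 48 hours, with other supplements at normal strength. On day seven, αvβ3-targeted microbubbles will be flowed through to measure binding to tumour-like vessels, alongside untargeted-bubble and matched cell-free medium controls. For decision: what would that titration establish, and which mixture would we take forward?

Going from one-third to two-thirds conditioned medium raises induction only from 2.7- to 3.7-fold while halving the share of fresh endothelial medium. The titration would establish that all three mixtures raise αvβ3 without killing endothelial cells in wells over the period tested. It would not establish that any of them keeps a vascular network open until day seven.

Why might the chips differ? Medium that has fed cancer cells for five days may be low in glucose and glutamine and high in lactate. It arrives while lumens are still forming, a day after VEGF and FGF are withdrawn, and exposure lasts five days. Vessels can narrow or disconnect while their cells remain viable, and microbubbles cannot report binding in vessels they cannot enter.

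Could the rest of the design compensate? Normal-strength supplements rule out dilution of those additives, but do not replace spent nutrients. Fibroblasts and tumour-derived factors may sustain the network, and gravity flow aids exchange, so regression is a risk rather than a certainty. Untargeted bubbles account for nonspecific trapping, and cell-free medium accounts for DMEM and serum, but both would reveal poor perfusion only after all 24 chips were committed.

Is choosing one-third outright enough? It retains most of the expression with the least spent medium, and greater expression need not yield proportionally more binding. That makes it the best candidate, but even this fraction is untested on developing networks, and a week with a few chips costs less than repeating the study.

I would take one-third forward, first running a few chips on the exact schedule beside matched cell-free controls and checking on day seven that microbubble-sized beads pass through the networks. If perfusion is comparable and adequate, commit the 24 chips at one-third. If only the conditioned chips perfuse poorly, start the mixture later, once lumens have connected. If both groups fail, extend growth-factor support, holding the main study until the revised schedule gives open vessels.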